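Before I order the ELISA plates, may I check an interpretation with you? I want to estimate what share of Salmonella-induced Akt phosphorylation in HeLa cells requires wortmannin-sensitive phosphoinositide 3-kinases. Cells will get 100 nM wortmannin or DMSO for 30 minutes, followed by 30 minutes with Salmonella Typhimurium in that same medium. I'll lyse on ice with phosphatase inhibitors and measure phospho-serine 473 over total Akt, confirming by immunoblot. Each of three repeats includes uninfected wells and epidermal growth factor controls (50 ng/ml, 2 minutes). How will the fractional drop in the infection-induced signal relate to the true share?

The timing deserves a look, because wortmannin is unstable in culture medium, with a lifetime of roughly tens of minutes, and your protocol lasts an hour. However, it enters cells quickly and inactivates sensitive PI3Ks covalently, with half-maximal inhibition at a few nanomolar. Thirty minutes at 100 nM should inactivate nearly all of them before the bacteria arrive. Recovery then depends mainly on making new enzyme, which takes hours, so little should return during infection. Nor will the target exhaust the drug. A millilitre contains 100 pmol, against very roughly 0.1 to 1 pmol of enzyme in a well.

The drug could also exaggerate the share by preventing effector delivery or hitting other kinases. But Salmonella injection and entry into HeLa cells are largely independent of these PI3Ks, and substantial direct inhibition of mTOR generally requires more wortmannin. Neither is likely to contribute much at this dose.

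Finally, wortmannin lowers basal phospho-Akt, which could matter if induction is weak. Your uninfected wells handle this provided they include both drug and DMSO. Calculate the share as one minus the ratio of the infected-minus-uninfected signal with wortmannin to the same difference with DMSO, using readings within the ELISA's linear range.

Calculated that way, the fractional drop should approximate the true share requiring wortmannin-sensitive PI3Ks at 30 minutes, with no major bias in either direction. The EGF response should be nearly abolished, and giving EGF at the end of the full hour will confirm that the block lasted. If the Salmonella signal falls only slightly, which is plausible for SopB-driven activation, you can read that as real wortmannin resistance. I would order the plates.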